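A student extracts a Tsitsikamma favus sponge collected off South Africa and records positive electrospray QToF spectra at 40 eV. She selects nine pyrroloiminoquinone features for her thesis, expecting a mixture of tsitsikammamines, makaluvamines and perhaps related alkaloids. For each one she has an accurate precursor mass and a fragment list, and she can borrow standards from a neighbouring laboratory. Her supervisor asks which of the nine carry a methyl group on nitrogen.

**Question 1. If a feature loses 15.0235 or 16.0313 Da, what may she conclude about its methylation?**

She can draw no conclusion from that alone. These masses correspond to •CH₃ and CH₄, which even methyl-free members of the family, including makaluvamine I, can lose. Their common core seems to rearrange on collision. Counting such losses would inflate her N-methyl total, and stricter tolerances would not help because the atoms lost are the same.

**Question 2. How should she reach an answer for each feature?**

She should first find her instrument's mass bias using known substances. Next she should classify the feature. A fragment near m/z 211.04 suggests a tsitsikammamine, and fragments at 249–251 suggest a discorhabdin. Among the smaller compounds, losing HCN and CH₃NO suggests an unbranched makaluvamine, while losing CO suggests a damirone.

Then comes the essential check: are the precursor and the core fragments all one CH₂ (14.0157 Da) above those of the unmethylated parent? For a tsitsikammamine, she expects roughly 159.05 in place of 145.03. For a makaluvamine, she expects 202.0975 in place of 188.0818. She must add 77.9105 Da per retained bromine and weigh O-methyl, S-methyl and side-chain explanations. Unmethylated makaluvamine D, for instance, gives m/z 201 by keeping one side-chain carbon.

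Consistent formula and fragment evidence, or a reference spectrum match, justifies "putative N-methyl" or "putatively unmethylated", as appropriate. Anything less, including methyl loss alone, is left unassigned.

**Question 3. How should she check and qualify her answers?**

She should confirm that, with her settings, the procedure distinguishes borrowed makaluvamine A (N-methyl) from makaluvamine I. It is unvalidated, resting mainly on tentative annotations from one QToF at one energy. An intensity cutoff for methyl loss would need clean separation of several standards of each kind within the class. Her thesis should explain that putative 16,17-dehydro tsitsikammamines lack these markers and that discorhabdins have no established N-methyl marker. Naming the methylated atom takes NMR or a standard with matching retention time and spectrum.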